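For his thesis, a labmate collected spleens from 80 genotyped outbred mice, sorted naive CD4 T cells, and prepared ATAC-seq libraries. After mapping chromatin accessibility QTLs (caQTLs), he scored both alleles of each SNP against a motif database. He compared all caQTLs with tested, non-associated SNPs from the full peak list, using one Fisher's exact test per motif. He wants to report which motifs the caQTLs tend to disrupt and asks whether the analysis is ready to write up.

The cells were sorted before the libraries were made, so the peaks describe one fairly uniform population, and his comparison is the appropriate one.

Whole spleen would have been different. In a mixture of B cells, T cells and myeloid cells, a factor working in one lineage touches few of the peaks, and variants elsewhere dilute its enrichment. The remedy then is to take cell-type region sets from a single-cell ATAC atlas and test caQTLs against controls within each. His sort has already done that separation. Subdividing further would mainly shrink the counts and add tests.

He can proceed with the usual finishing checks. He should correct across motifs, collapse near-identical ones, and confirm that the hits survive small changes in the score difference used to call disruption. For direction, he can sum the motif score of the more accessible allele minus that of the other allele over the caQTLs, reading positive totals as opening. The chapter should describe the factors as candidates, since a motif alone does not identify the bound protein.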